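Blue light makes worms carrying the transgene wzIs30 lay eggs. Yet two copies of this handy tool can, for unknown reasons, deform the neurons it stimulates, so poor laying might be wrongly blamed on a signaling gene.

Wheat geneticists locate DNA markers by their absence from plants with shortened chromosomes. One standard line keeps some supposedly deleted material, possibly elsewhere in its genome, and so puts markers in the wrong place. Both trusted stocks write themselves into the answer.

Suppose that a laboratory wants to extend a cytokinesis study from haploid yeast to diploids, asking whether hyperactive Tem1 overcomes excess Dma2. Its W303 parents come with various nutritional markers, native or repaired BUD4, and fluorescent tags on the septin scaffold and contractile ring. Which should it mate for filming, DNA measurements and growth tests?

Choosing one convenient pair risks mistaking its character for the suppressor's. Repairing W303's truncated Bud4 aids filming but, like the worm tool, changes the machinery under observation. As with wheat, exposing the effect takes another line.

In haploids, hyperactive Tem1 restores septin clearance and proliferation with either allele, but DNA profiles show rescued division only with the truncation. This is unexplained, and repaired diploids may also understate rescue. To find out, make diploids homozygous for each allele, each as control, defect, suppressor and defect plus suppressor. Confirm the defect in both backgrounds, put all eight through the three assays, and score septin clearance, ring constriction, completed division and growth separately.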